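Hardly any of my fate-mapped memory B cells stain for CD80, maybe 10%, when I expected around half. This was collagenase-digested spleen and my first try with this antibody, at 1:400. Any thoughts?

I'd suspect too little antibody first. CD80 is dim on memory B cells, so understaining easily pushes most positives into the negative gate. Titrate from 1:50 to 1:800, for 30 minutes on ice after Fc block, and gate against a fluorescence-minus-one control. Use a bright fluorophore away from your reporter, such as BV421 or APC.

Digestion is the next candidate, since proteases in collagenase preparations can trim surface proteins. Splenic B cells don't need it, so just mash through a 70 µm strainer. You can test both ideas in an afternoon by digesting half a spleen, mashing the other half and titrating on each. Splenocytes given LPS for two to three days make a good positive control. If those stay dim at 1:50, try another vial or conjugate. Clone 16-10A1 is the usual choice.

Also check what you're counting as memory. Depending on the driver, fate mapping labels germinal center cells and plasmablasts too, so gate CD38-high, GL7-negative and CD138-negative cells. With constitutive Aicda-cre and a sensitive reporter, that gate can still hold mostly naive cells labeled during development, especially in young unimmunized mice. This varies between labs, so compare the labeled percentages of your CD93+ CD23+ transitional and mature cells. If they're similar, require switching, PD-L2 or CD73 to call cells memory.

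If the control stains well, the gate holds up and mashed spleen still gives 10%, the number may be real, because the fraction varies with immunization and is lower in IgM memory. Add PD-L2 and CD73 and split by isotype. CD80 concentrated in the switched, PD-L2+ CD73+ cells would persuade me that the stain is working.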